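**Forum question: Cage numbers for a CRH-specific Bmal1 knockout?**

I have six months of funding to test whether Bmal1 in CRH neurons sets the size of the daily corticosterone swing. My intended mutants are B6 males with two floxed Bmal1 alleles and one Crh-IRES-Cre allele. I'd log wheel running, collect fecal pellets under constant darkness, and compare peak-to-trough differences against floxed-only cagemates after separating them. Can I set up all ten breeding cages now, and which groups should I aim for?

**Best answer:** Start with a few cages, breeding carrier to carrier. Your intended genotype can leave BMAL1 sitting in paraventricular CRH neurons, for reasons nobody knows. On limited evidence, those males also keep normal corticosterone rhythms, so you could spend your funding on an uninformative negative. Two Cre copies eliminate the protein and shrink the swing to around half.

Experience differs from lab to lab, so verify this in your animals. Use PCR for both the knock-in and wild-type Crh alleles to sort floxed males into zero, one and two copies. Reveal CRH cell bodies with colchicine in the lateral ventricles (1 µl per side, 1 µg/µl), and perfuse 24 hours later at a common circadian time. Double-label for CRH and BMAL1 and count the overlap. BMAL1 should survive in adjacent cells and the suprachiasmatic nucleus.

Good deletion with one copy means you can expand as planned. Deletion only with two means expanding Crh(Cre/Cre); Bmal1(fl/fl), alongside enough homozygous Cre-only males to judge their hormone rhythms and running for knock-in side effects. If those controls look abnormal, or neither genotype deletes, move to another deletion method.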